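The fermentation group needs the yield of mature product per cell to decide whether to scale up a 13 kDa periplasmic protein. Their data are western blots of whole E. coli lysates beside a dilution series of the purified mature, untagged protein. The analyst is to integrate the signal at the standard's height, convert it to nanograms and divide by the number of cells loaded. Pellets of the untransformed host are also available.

Yield depends on which band is counted. The observed offset equals any protein difference plus any slowing by lysate, so integrating at the pure standard's height could miss mature product. Standard mixed into matched host lysate carries only the second term. Subtracting its offset therefore isolates the first. From the first quantitative blot, prepare standards in host lysate at the samples' cell equivalents, and integrate the aligned band, provided unspiked host lacks it. Keep one pure lane to check for slowing, since the evidence is limited to CfaB in one gel system.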